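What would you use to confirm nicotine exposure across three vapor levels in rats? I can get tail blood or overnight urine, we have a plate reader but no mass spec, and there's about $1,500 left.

I'd use a cotinine ELISA on tail blood serum. Cotinine lasts hours longer than nicotine, and blood avoids both variable urine dilution and contamination from vapor deposited on fur. Choose a kit validated for rats, such as Calbiotech's mouse/rat kit. Your budget should cover two or three plates, each holding about 40 samples in duplicate.

Wash the tail and take 100 to 200 µL at a fixed time, about 30 to 60 minutes after exposure, including air or vehicle controls. Try a few samples at 1:2, 1:10 and 1:50 first, since exposed rats can exceed the standard curve and make your three levels look alike.

Overnight urine is better if bleeding would disturb behavioral testing. Multiply by urine volume and report cotinine equivalents, because the antibody may also detect related metabolites.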